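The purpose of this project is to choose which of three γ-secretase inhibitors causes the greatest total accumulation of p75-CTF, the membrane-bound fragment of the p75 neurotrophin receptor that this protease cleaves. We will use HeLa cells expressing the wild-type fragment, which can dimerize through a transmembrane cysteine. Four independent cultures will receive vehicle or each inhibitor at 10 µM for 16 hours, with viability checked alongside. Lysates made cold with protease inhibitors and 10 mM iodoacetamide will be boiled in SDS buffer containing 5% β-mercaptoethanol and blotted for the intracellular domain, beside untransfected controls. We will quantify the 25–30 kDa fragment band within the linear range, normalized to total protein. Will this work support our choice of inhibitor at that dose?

Since the fragment can dimerize, my first question is whether a single band represents the total. A disulfide-linked dimer would run at about 50 to 60 kDa and escape the measurement if it survived. However, 5% β-mercaptoethanol is about 0.7 M, a vast excess over protein cysteines, and boiling in SDS exposes the transmembrane segment. Dimers formed in the cells should therefore collapse into the 25 to 30 kDa band and be counted.

Could the iodoacetamide interfere with that? At 10 mM, it could consume only about one seventieth of the reducing agent. It caps free cysteines without locking existing disulfides, and each addition contributes just 57 daltons. Even several would change the fragment's mass by about one percent, leaving it within the measured region.

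The antibody will also recognise the released intracellular domain, so might product be mistaken for substrate? That product is several kilodaltons smaller, usually running nearer 20 kDa, and the proteasome clears it quickly. Inhibition makes it scarcer still while the substrate builds up, so it should contribute very little. The untransfected lanes will reveal unrelated bands at the same position.

Then I wonder whether 10 µM for 16 hours could flatten the comparison. For inhibitors active in the nanomolar range, that dose is tens to thousands of times the half-maximal concentration, so all three might approach the same plateau. That would obscure potency, but the question concerns accumulation at this dose, for which a tie is a valid answer. With blot variation of around 20%, four cultures give roughly 14% uncertainty on a comparison, enough to see a twofold difference, though not a marginal one. The viability check and total protein normalization cover cell loss, and working in the linear range prevents a false tie from signal saturation.

Yes, I am confident that this design measures total fragment accumulation well enough to guide the choice at 10 µM. The work should proceed as planned.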